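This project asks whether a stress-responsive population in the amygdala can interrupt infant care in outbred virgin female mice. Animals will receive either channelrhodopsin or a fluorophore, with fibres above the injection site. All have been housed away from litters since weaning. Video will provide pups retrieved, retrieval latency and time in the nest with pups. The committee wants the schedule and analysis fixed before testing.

**Allocation and schedule.** Each female's first pup encounter will take place with the laser on. We will omit baselines, familiarisation and retriever screening, since one unstimulated encounter may establish care that stimulation cannot then override. Both groups will receive ON, OFF and ON sessions, one day apart, with identical light delivery. Tests will last five minutes from first snout contact and will stop immediately if a pup is bitten.

**Primary analysis.** We will test the group-by-session interaction, retaining non-retrievers with latencies censored at 300 seconds. We predict steady improvement in controls and a decline in opsin females at session three. An unremarkable first session or absent overall group effect will not end the experiment.

**Checks.** We will confirm that controls improve, compare groups during OFF for lingering suppression, and examine locomotion, expression and fibre placement.

**Limits.** The concern about order rests on thin evidence from perifornical urocortin-3 neurons, so we will pilot both starting conditions in separate females if numbers allow. This schedule cannot distinguish acute from cumulative stimulation effects.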